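When does "targeted" really mean "all"? I've been reading about killing fly neurons with the gene hid. Adults show almost complete loss, but death and clearance take days. During development much of the material is still there, possibly providing the very contacts that the experiment was meant to remove.

Then there is Rx-cre, which can delete a gene throughout the nose-facing side of a mouse retina but only patchily elsewhere. Spared cells make an essential gene look partly optional. In both cases, coverage has to be measured where and when it matters.

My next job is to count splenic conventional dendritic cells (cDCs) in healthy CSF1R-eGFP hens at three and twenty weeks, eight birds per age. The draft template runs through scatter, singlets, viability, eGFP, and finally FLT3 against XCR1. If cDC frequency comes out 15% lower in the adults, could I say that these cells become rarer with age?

My template trusts the reporter to cover every cDC, and the flies warn me against carrying coverage from one age to another. Non-green cDCs would be my spared retinal patches, except that I would be discarding them. If their share grew with age, I'd report a decline that wasn't there.

At three weeks, about 20% of splenic cDCs are eGFP-negative or low, with no shortage of surface CSF1R and no known explanation. They occur at twenty weeks too, perhaps in another proportion, so a fixed correction won't do. I'll take the FLT3-high, XCR1-positive cluster directly from all live singlets and compare ages on that. The eGFP plot moves to the end, as a separate description of each bird.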